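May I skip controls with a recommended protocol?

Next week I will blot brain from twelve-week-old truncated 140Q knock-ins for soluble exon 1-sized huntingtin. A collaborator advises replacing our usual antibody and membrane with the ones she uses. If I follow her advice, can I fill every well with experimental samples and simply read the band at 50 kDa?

No, keep the controls. If she means mEM48 and nitrocellulose, her advice is sound for your young mice. In truncated 140Q brain, mEM48 sees the soluble fragment that 1C2 misses, plus aggregates, and PVDF can lose that fragment. But outcomes differ across labs, gel chemistry shifts the band, and mouse IgG heavy chain also sits near 50 kDa. Run knock-in, wild-type and diluted repeat-matched exon 1 lysates in duplicate, probing one set with each antibody. When the mEM48 band tracks the exon 1 control and wild type is clear there, proceed with your cohort.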